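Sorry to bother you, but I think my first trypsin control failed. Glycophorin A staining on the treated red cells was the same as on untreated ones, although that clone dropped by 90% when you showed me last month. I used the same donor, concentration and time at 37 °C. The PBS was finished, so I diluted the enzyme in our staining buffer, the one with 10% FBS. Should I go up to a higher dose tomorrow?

Keep the dose the same, because the FBS is almost certainly the problem. Serum contains trypsin inhibitors, which is why we use medium with 10% FBS to stop trypsin when passaging cells. Your enzyme was probably inactive before it reached the red cells.

Tomorrow, make a fresh dilution in PBS, or in serum-free HBSS or plain RPMI if we're still out. Wash the cells three times in that same buffer first, since leftover plasma or staining buffer will also inhibit the enzyme. Use the usual concentration and time at 37 °C, mixing occasionally, and only bring in the FBS buffer afterwards to stop the digestion and wash. Run a mock-treated tube alongside and stain with the same clone, and you should see roughly that 90% drop again.

If the staining still doesn't fall, try a fresh trypsin aliquot before changing the dose, as it loses activity with repeated thawing or time spent warm. With enough cells, you could include that as an extra tube tomorrow. Throw out today's dilution, and repeat any other samples you treated with it.

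And it's no bother. The control caught exactly what it is there to catch, and mentioning the buffer swap made it easy to work out.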